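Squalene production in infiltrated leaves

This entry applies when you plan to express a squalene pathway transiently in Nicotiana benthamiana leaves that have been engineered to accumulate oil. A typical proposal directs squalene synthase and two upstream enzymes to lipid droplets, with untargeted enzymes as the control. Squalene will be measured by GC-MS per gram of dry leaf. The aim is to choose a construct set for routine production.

The untargeted control cannot show whether three anchors are better than one. In yeast with enlarged droplets making prodeoxyviolacein, a combination can easily beat that control yet yield less than half as much as the best single fusion. Findings vary among labs, and for leaf squalene a combination can match or slightly beat a single fusion. Neither outcome is established as usual, so check your constructs as follows.

1. Anchor squalene synthase alone first. The enzyme with the most hydrophobic substrate, normally the last, is the best opening bet.

2. Make an oriented anchor by deleting one arm of the Erg1 or Tgl1 hairpin, and attach it at a terminus the enzyme tolerates. Retain the hinge containing proline and positively charged residues, because fusions lacking it do not anchor.

3. Choose orientation by substrate. In yeast, facing inward can roughly double output with a hydrophobic substrate but can abolish it with a water-soluble one. Try both directions for the synthase, whose substrate has an oily chain and a charged head.

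4. Test each upstream enzyme as the only anchored one, facing the cytosol if its substrate is water-soluble. Anchoring benefits some enzymes and impairs others.

5. Verify droplet localization by microscopy, since these anchors come from yeast. Treat a gentle lysate with proteinase K and blot it to establish orientation. Exposed cargo should be digested and inward cargo protected.

6. Infiltrate the untargeted set, the best single-anchor set and the combination side by side in triplicate. Match promoters, gene copies and inoculum so that dosage does not confuse the result. This is the deciding comparison and must not be skipped.

7. If the combination trails, blot the key enzyme from both anchored treatments. This shows whether its abundance fell when other anchors were added.

8. Adopt the best single-anchor set for routine work, replacing it only with a combination that outproduces it.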